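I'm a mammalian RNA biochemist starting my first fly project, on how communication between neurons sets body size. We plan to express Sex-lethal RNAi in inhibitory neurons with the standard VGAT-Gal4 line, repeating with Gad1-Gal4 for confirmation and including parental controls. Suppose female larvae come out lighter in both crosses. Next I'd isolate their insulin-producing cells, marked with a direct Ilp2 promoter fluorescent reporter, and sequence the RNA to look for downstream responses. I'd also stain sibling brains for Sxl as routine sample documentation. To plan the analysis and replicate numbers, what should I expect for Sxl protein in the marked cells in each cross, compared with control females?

Reading the sequencing as a downstream response requires Sxl to be depleted in inhibitory neurons while remaining intact in the insulin-producing cells. Those cells are peptidergic and are usually regarded as recipients of GABA signals, so the textbook expectation is normal female staining in both crosses.

Parental controls address insertion and background effects, and the direct Ilp2 reporter identifies the cells independently of Gal4. Neither establishes where the RNAi acts. Common VGAT and Gad1 drivers use regulatory fragments that need not reproduce transmitter identity exactly, and even transient earlier expression could deplete Sxl. Because Sxl maintains its own productive splicing, such a loss could outlast the driver activity.

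Agreement between two drivers offers some reassurance, but lighter larvae could arise by different routes. Insulin-producing cells control growth, so one driver could act through upstream neurons while the other also acts directly within the marked cells. The weights would agree, yet one transcriptome would contain direct consequences of Sxl loss, including altered transformer splicing. Extra replicates would not resolve this, and a general image of a stained brain could easily conceal loss in about fourteen cells.

Unchanged Sxl therefore cannot be assumed in both crosses. There is a substantial risk that it will be reduced or absent in the marked cells with at least one driver. A tentative expectation is loss with VGAT-Gal4 and retention with Gad1-Gal4, although that assignment is much less certain than the general risk.

The sibling stain should become a quantitative test before sequencing, scoring Sxl within reporter-positive cells against control females and males, with each brain as a replicate. Budget and analyse the crosses separately, treating responses as downstream only where those cells retain female Sxl levels.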